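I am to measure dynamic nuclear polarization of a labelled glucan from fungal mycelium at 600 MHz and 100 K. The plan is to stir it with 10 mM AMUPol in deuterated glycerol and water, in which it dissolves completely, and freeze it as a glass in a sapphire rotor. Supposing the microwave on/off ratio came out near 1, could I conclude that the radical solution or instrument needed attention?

Stirring followed by no response makes me think about access, since an agent held away from its target can look ineffective. Lipid transfer between cultured cells can be missed across a porous insert, possibly because the membrane stops large carriers. Intact mycelium can likewise stay unenhanced until ground in radical solution for 10–15 minutes, probably because its packed wall excludes the radical.

But that explanation requires a wall, and my glucan will be dissolved. Its chains and the radical will share one liquid, leaving nothing for a pestle to open.

So yes, I could. I will stir as planned and, if the ratio is near 1, check the radical stock and microwave delivery.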